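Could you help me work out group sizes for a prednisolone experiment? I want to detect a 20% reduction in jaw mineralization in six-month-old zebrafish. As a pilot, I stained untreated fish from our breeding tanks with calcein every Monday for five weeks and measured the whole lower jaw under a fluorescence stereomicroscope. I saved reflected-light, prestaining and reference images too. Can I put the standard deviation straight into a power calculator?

Remeasure first, because that standard deviation probably includes skin turnover. Adult jaws carry breeding tubercles, whose dead keratinized caps absorb calcein. Shedding, especially after spawning, removes their signal within a day, and staining takes 7–14 days to return. Your Mondays sample that cycle haphazardly. Baseline subtraction cannot remove it, and extra fish would only measure the mixture more precisely.

1. Align each animal's images and mark the tubercle disc and row on both sides, in both sexes.
2. Exclude every position occupied in any week, stained or not, plus a margin covering the glow. Apply this mask throughout, and sample background outside it.
3. In the remaining bone, calculate F = (mean bone − mean background) / mean reference. Uptake is poststaining F minus prestaining F.
4. Use the mean and between-fish standard deviation of those values for your power calculation, and measure the main experiment identically.

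The tubercles' share of jaw fluorescence is unknown, so compare masked with unmasked values and check the masked measure against histology before committing animals.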